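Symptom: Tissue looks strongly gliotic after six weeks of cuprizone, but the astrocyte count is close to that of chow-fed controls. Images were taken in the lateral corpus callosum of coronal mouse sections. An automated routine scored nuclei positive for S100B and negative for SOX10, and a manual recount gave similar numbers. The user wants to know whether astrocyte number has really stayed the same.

Possible cause: The stain shows only part of the population. S100B captures nearly all GFAP-positive cells at the demyelinating midline, yet laterally it may miss a third or more. Shifts between labeled and unlabeled cells can conceal a change, and a manual recount shares that blindness.

Check: The size of this gap is not well established, so measure it. Label spare control and cuprizone sections with GFAP, S100B, SOX10 and DAPI at a matched lateral position. Classify SOX10-negative cells as GFAP only (G), S100B only (S) or both (B). S100B covers at most (S+B)/(G+S+B) of astrocytes, and GFAP at most (G+B)/(G+S+B).

Fix: Recount with the marker that gives high, comparable coverage in both groups, most likely GFAP here. For GFAP, score a three-dimensional shell around each nucleus, reject fibers that merely pass by, and verify against blinded manual counts in each group. Present the values as marker-positive astrocytes. Gliosis raises GFAP in existing cells too, so confirm any increase with another marker, such as locally validated ALDH1L1.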